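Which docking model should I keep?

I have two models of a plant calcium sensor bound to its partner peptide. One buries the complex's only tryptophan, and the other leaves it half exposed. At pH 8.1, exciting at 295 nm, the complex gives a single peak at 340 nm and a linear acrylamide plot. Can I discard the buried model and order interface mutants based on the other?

Keep both for now, and make your first mutant the one that replaces the tryptophan. Your choice assumes that all the light comes from that residue. However, tyrosines in some proteins have pKa values of 7-8, and their ionized form absorbs at 295 nm and fluoresces at 340-345 nm. Mixed with a buried tryptophan, it can produce both your single peak and your straight line.

Check that the tryptophan-free complex still forms, then scan it with concentration, pH and settings unchanged. If hardly anything appears, your spectrum does favour the half-exposed model.

If a band remains, your data cannot yet rank the models. Compare pH titrations of the variant and free tyrosine by absorbance at 295 nm. An early rise suggests tyrosinate, though you must rule out contamination and unfolding. Then incorporate 7-azatryptophan using a tryptophan auxotroph, excite at 310 nm and collect near 380 nm. Verify normal binding and no band from unlabelled complex. Anisotropy decay in about 1 ns would lean toward exposure, while decay matching the complex's tumbling would indicate a fixed residue.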